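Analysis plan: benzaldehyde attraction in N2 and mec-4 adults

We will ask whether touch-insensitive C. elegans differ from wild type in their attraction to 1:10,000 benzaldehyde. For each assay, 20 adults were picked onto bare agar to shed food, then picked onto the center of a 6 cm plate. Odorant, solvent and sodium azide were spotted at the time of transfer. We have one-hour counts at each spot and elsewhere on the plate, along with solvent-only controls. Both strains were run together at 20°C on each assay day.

We will analyze the one-hour counts as collected. The comparison requires that both strains were free to move when the odor appeared. That condition fails when mec-4 worms are washed, because they then clump for about 15 minutes while wild type follows the fresh gradient. Washed animals need time to separate before odorant is added. Ours were transferred by pick, so that delay does not apply and there is no reason to repeat the assays on another schedule.

For each plate, we will calculate (odor − control) / (odor + control) from the worms paralyzed in equal areas around the spots. We will also report the fraction trapped. Plates with no trapped worms have no defined index and will be listed separately. Solvent-only plates should average near zero.

The plate will be the unit of replication, and we will estimate the strain difference with assay day as a blocking factor. The main limitation is counting noise, since a few animals can shift a 20-worm index considerably. We will therefore plot every plate and give a confidence interval for the difference.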